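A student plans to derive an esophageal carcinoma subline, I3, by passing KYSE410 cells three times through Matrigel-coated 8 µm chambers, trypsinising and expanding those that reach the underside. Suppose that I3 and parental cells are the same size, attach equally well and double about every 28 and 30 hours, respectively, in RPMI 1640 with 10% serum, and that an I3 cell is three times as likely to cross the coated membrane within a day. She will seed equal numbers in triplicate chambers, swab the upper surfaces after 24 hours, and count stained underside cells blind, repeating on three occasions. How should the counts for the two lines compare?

The thing I would check is whether faster division could inflate the I3 count, since cells keep growing during the assay and a stained daughter cell looks just like one that crossed by itself. Your doubling times let us size that. Over 24 hours, I3 would multiply by 2^(24/28), or about 1.81, and the parental line by 2^(24/30), or about 1.74. That is an advantage of only about 4%, even if both grow at their full rate from the moment of seeding. To produce a threefold difference through growth alone, I3 would need to double roughly every 10 hours, which is far from what you have.

Equal size and attachment also remove the obvious alternative explanations, namely that one line fits through the pores more easily or stays on the membrane better during staining.

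You should therefore expect about three times as many I3 cells as parental cells on the underside, or roughly 3.1 times with the growth advantage included. That small addition will probably be lost in the variation between chambers. The plan is sound as it stands, and the difference can be read as greater invasion through the coated membrane without adding a proliferation inhibitor.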